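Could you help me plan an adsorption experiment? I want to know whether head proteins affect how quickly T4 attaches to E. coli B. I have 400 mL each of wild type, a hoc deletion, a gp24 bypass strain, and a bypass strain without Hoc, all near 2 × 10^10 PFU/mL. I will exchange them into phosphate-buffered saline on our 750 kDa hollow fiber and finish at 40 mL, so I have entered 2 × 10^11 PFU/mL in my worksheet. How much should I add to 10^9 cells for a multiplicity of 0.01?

You need 10^7 PFU per flask, but the volume must come from a measured titer. Your worksheet assumes that every strain survives processing. T4 lacking both gp24 and Hoc can lose infectivity in hollow fiber, even though Hoc loss alone usually matters little. You could underdose that flask and, if you used the calculated input as your starting count, mistake the missing phage for rapid adsorption.

1. Skip concentration. One milliliter of your lysate contains enough phage for 2,000 flasks, so you can afford considerable dilution.
2. Exchange the double mutant by size exclusion. Equilibrate Sepharose 4B in your assay buffer, run it by gravity, and collect the void-volume peak. Split large loads across runs. Treating all four strains this way keeps their handling comparable.
3. If later work requires the cartridge, pilot each mutant beside wild type while reserving most of the lysate. Match the intended pressure, flow and pump passes, and hold unpumped aliquots in final buffer equally long.
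4. Plate input, exchanged material, concentrate, permeate and controls in replicate that day. For each stage, calculate recovery = (output titer × output volume)/(input titer × input volume).
5. Trace any shortfall. Plaques from permeate indicate leakage, a declining unpumped control implicates buffer or temperature, and phage in a rinse was held up. Remaining loss specific to the mutant suggests mechanical damage. Scale up only after repeated pilots supply enough phage. The evidence for this sensitivity is narrow and establishes no safe pressure.
6. Store bypass stocks cool and near neutral pH, and retiter on the assay day. Divide 10^7 PFU by that titer to get the dose in milliliters, diluting first for accurate pipetting.
7. Sample a cell-free flask alongside each adsorption flask. This gives you a measured starting count and separates attachment from inactivation in warm buffer.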